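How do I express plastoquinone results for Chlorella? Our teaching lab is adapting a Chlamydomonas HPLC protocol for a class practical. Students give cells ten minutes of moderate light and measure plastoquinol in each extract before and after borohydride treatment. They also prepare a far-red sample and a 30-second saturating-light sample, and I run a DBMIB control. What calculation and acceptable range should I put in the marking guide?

Have students report F first: the plastoquinol signal without treatment divided by the signal from a matching aliquot given 5 mM NaBH₄. This is the reduced portion of total plastoquinone, and it should lie between zero and one, within measurement error.

They can then work out 100 × (F − F_ox)/(F_red − F_ox), taking F_ox from far-red light and F_red from saturating light. Do not mark answers wrong for exceeding 100%. In Chlamydomonas, a few minutes of moderate light can push F to around two-thirds, although the short reference gives around one-half. The likely reason, not directly demonstrated, is that plastoquinol exchanges with stored quinone. A matching DBMIB control does not rule this out, because it tests only the pool reached quickly. Students should therefore call the percentage an index.

Do not assume that Chlorella overshoots in the same way, or borrow those figures for your guide. Before class, measure both references in your own culture, then follow F and total plastoquinone per cell through the ten minutes. Base your expected range on replicates of that run.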